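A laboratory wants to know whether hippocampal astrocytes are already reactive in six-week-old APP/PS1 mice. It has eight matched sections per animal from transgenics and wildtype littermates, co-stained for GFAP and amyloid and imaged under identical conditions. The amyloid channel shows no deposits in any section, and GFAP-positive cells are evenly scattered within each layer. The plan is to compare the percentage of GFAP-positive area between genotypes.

The right measure follows from how the stained area is distributed. Let a fraction f of a region lie near plaques, with GFAP coverage p, and let the remainder have coverage b. Total coverage is then T = f × p + (1 − f) × b.

In a plaque-bearing animal, p can be high while b falls, leaving T below wildtype despite focal astrogliosis. That is when the mask should also be filtered by object size to measure clusters separately. Evidence for such a reversal varies between laboratories, so it needs checking in any older cohort.

These sections contain no deposits, and their astrocytes are evenly scattered. Thus f = 0 and T = b. There is no plaque compartment to pull against the rest, and a size filter would mostly retain ordinary cells that happen to touch. The planned measurement is appropriate.

1. Outline the whole hippocampus, dentate gyrus, CA and stratum lacunosum-moleculare in each matched section, since baseline staining differs with anatomy.
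2. Convert the calibrated images to 8-bit in the same way, and choose one threshold on pilot images before comparing genotypes.
3. Apply it throughout, and record the positive area and region area for every outline.
4. Pool the sections for each animal and region as coverage (%) = 100 × Σ positive area / Σ region area. Summing first weights each section by the tissue it contributes.
5. Compare genotypes with the animal as the unit, accounting for litter and for testing several regions.
6. Lay the masks over the originals to verify that they follow the astrocytes, and repeat with slightly higher and lower thresholds.

Higher coverage in the transgenics would be consistent with an early, diffuse astrocyte response. Similar coverage would mean that this stain detects no difference at this age.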